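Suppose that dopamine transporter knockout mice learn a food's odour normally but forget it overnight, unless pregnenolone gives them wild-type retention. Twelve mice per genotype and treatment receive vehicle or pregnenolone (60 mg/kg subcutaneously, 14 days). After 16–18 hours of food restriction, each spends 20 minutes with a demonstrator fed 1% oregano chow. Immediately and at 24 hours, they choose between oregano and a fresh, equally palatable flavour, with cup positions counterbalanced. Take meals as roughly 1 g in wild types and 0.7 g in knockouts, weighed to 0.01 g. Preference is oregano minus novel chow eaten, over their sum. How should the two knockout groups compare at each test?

What I am weighing is how each mouse divides its meal between two cups, so I first wonder whether the knockouts' smaller appetite could pass for forgetting. Dividing by total intake removes meal size: a 75:25 split scores 0.5 whether the meal is 1 g or 0.7 g. Weighing errors of 0.01 g shift that by only about 0.02. Appetite would matter if mice barely sampled the cups, but 0.7 g is a real meal, and both groups being compared are knockouts.

Could anything else favour oregano? With no memory at all, equal palatability and counterbalanced positions should give scores near zero, even if pregnenolone increased hunger. Eating oregano at the first test could make it familiar at the second, so retention may include that meal as well as the demonstrator. However, both groups get this exposure, and benefiting from it still requires remembering the food overnight.

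I therefore expect both knockout groups to show a similar, clearly positive oregano preference immediately. At 24 hours, vehicle-treated knockouts should fall towards zero, while pregnenolone-treated knockouts should keep a positive preference close to that of wild types.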